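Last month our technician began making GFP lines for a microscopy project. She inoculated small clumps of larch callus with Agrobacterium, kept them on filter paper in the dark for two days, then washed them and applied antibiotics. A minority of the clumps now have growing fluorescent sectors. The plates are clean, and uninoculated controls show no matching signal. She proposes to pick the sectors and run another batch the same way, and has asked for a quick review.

Her plan can go ahead unchanged. A modest positive fraction after a brief co-culture deserves a second look when the material is Impatiens walleriana multiple bud clusters. Those barely respond in two or three days and should be left for six or seven, with nearly dry paper keeping the bacteria in check.

She is working with larch callus, however, and that requirement does not carry over. Larch callus can be lost to overgrowth by about the fourth day. Her schedule is already giving clean, growing, expressing tissue, and stretching it to a week would put the next batch at risk.

She should move each fluorescent sector to fresh selective medium, maintain the antibiotic that suppresses Agrobacterium, and label the sector with its clump of origin. Several sectors from one clump count as a single event. For her records, she should divide the number of expressing clumps by the number inoculated, scoring both batches at the same age. Before releasing a line for microscopy, she should check that it fluoresces evenly and confirm integration molecularly.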